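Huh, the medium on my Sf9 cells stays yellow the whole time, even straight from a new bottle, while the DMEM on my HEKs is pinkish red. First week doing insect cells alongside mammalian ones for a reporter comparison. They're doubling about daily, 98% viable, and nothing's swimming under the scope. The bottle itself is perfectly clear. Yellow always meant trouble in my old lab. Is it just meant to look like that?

Yes, it's meant to look like that. Common Sf9 media, such as Sf-900, ESF 921 and Grace's, contain no phenol red, so you're seeing the natural yellow of ingredients such as yeast extract and vitamins. Your DMEM does contain phenol red, which is red around pH 7.4 and turns yellow when overgrowth or contamination acidifies it. Insect medium is also deliberately more acidic, at about pH 6.2 to 6.4.

Daily doubling and 98% viability are just what healthy Sf9 cells should give you, so carry on. Since the colour won't tell you when they need splitting, go by cell count or confluence.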